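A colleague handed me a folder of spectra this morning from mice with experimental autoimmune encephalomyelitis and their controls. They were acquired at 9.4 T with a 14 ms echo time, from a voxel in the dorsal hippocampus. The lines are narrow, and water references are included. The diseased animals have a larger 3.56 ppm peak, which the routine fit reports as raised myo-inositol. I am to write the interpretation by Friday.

Before accepting that label, I should think about what else could be under the peak. Glycine overlaps myo-inositol there, and in mouse lumbar grey matter, where it is an abundant transmitter, it appears to be the larger component. With a lumbar voxel in this disease, I would regard a rise as probably glycine and expect trouble measuring myo-inositol at all.

These spectra are hippocampal, though. Glycine is low in forebrain, and at this short echo time myo-inositol supplies most of the signal. The concern depends on the tissue sampled, so I will keep the routine fit and its assignment.

That leaves my ordinary checks. I will look over the residuals and Cramér-Rao bounds, confirm that creatine is steady relative to water, and compare myo-inositol/creatine between groups with one value per mouse. I see no reason to request more scans.

If the difference holds, I will write that hippocampal myo-inositol is increased, consistent with a glial response. As always, that marker is indirect, and staining would be needed to demonstrate gliosis.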